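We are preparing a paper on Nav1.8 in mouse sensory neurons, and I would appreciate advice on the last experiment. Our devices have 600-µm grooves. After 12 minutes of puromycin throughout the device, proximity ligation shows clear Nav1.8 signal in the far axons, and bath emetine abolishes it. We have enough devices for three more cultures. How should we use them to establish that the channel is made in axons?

Spend them on controlling which compartment receives puromycin. At present you can claim newly made Nav1.8 in axons, with its source unresolved. Cargo moving at just over 0.8 µm/s would cross your grooves during the pulse, and bath emetine stops somatic and axonal translation alike.

Divide each culture among these conditions:

- Label axons alone to obtain A, and require virtually no signal in their cell bodies.
- Label cell bodies alone, confirm that they light up, and count axonal puncta to obtain S.
- Pretreat axons with a translation inhibitor such as anisomycin, then label them to obtain B.
- Expose only axons to Nav1.8 siRNA for about 24 hours before labelling them, which should reduce specific signal.

Always keep less medium on the treated side, match pulse lengths and fix without delay. Normalise counts to tubulin-positive area at equivalent distances.

Your claim is supported if A exceeds B with clean cell bodies, and is firmer if A exceeds S too. Leave S unsubtracted. If (S − B)/(A − B) is large, repeat with a briefer pulse. Evidence for crossover rests on a single membrane protein and its route is unknown, so your own S measurement matters.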